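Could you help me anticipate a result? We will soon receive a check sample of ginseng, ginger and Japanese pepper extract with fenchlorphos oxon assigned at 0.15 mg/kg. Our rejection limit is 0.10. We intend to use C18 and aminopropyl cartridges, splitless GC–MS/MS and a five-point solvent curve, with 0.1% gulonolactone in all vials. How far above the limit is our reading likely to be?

Start from the fact that only one side of your comparison has been near a plant. Whatever travels through preparation with an analyte can interfere with its measurement, and standards that bypass the preparation escape. Blood glutathione assays suffer this way: solvent-washed samples read low against untreated standards, probably because lingering solvent inhibits the detecting enzyme. Your fellow travellers are herbal coextractives, and they could make a failing sample appear to comply.

In fact, I would expect around 0.07–0.08 mg/kg, below your limit. Oxons are supposed to be enhanced, but in this preparation fenchlorphos oxon and paraoxon-methyl read about half, even with gulonolactone on both sides. The protectant may cause this jointly with the matrix, though that is unproven, and it does improve other compounds.

Before the sample comes, try a protectant-free injection or matrix-matched curve for those two, and require 70–120% from an independent spike at 0.10 mg/kg. Meanwhile, double their uncompensated readings as an estimate only, and hold any lot reading above about 0.05 mg/kg for requantification.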